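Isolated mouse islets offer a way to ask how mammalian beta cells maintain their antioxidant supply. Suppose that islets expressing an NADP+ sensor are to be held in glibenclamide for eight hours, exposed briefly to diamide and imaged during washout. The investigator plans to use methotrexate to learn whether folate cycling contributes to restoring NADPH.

A recovery trace has both a speed and a final level, and an inhibitor can change just one. In zebrafish embryo beta cells stressed for eight hours, final-hour methotrexate lowers the NADPH/NADP+ plateau without detectably altering half-time, while co-treatment throughout removes the drop.

That is a reason to check timing in mouse islets. Stress three groups for the full eight hours, giving vehicle, final-hour methotrexate or continuous methotrexate. Measure the final plateau minus the pre-diamide baseline, as well as half-time. If late addition lowers the plateau, adopt that schedule, even when continuous treatment shows nothing.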